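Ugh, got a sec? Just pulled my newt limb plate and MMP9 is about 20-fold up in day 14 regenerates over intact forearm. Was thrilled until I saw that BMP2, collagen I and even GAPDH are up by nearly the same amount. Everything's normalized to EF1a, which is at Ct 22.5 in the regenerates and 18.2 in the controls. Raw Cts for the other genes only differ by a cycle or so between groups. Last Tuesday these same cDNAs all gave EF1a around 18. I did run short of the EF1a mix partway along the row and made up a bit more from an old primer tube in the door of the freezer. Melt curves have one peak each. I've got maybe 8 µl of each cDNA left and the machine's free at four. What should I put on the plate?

Run EF1a again with the old and a fresh primer dilution side by side, because the top-up mix is almost certainly the problem. A shift of 4.3 cycles is about 20-fold, which accounts for the rise in every gene. The old primers may be degraded or at a different concentration, or something was mispipetted in the small batch. Either can still give a single melt peak. Degraded cDNA is unlikely, since your other Cts held steady.

At four, I'd load these in duplicate:

- Run EF1a on every sample, using primers freshly diluted from the stock and one master mix with 15% extra.
- Run EF1a with the old tube's primers on one control and one regenerate, keeping everything else the same.
- Include MMP9 on every sample, plus a second reference if you have validated primers. A ribosomal protein gene is a reasonable choice, as GAPDH can shift during regeneration.
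- Add no-template controls for each mix.

At 1 µl per well, that could take all your cDNA, so dilute 4 µl of each with 12 µl of water and use 2 µl per 10 µl reaction. Scale up slightly for the two samples in the primer comparison. If you normally use 1 µl undiluted, expect Cts about one cycle later.

If fresh EF1a is level across groups and the old primers run late, bin the old tube. If both work, the top-up was made wrong. In either case, use the new values. If the regenerates are still four cycles late with fresh primers, normalize provisionally to the second reference and remake the cDNA from your RNA.

While you wait, check whether the late wells begin exactly where you changed mixes, and alternate controls and regenerates on the new layout.

Be prepared for MMP9 to come out within about twofold of the controls. It rises most strongly in the first days after amputation, so an earlier time point may be where your big effect is.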